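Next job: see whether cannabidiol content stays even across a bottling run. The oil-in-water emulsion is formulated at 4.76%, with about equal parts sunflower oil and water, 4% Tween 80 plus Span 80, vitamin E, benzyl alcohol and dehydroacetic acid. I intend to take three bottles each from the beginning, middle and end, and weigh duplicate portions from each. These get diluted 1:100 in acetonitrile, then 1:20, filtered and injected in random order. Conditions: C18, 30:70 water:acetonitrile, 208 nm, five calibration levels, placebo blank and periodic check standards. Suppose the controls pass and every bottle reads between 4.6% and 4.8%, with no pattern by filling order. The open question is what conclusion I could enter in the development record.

The overall dilution is 2,000-fold, giving roughly 24 μg/mL cannabidiol, which is easily measured at 208 nm. The placebo covers excipient interference, while check standards and random injection order keep drift from looking like a filling trend.

Could cannabidiol stay in the oil droplets, so that the readings depend on mixing time? Sunflower oil may not dissolve completely in acetonitrile, but the first dilution breaks the emulsion and supplies roughly 200 volumes of solvent per volume of oil. Cannabidiol dissolves readily in acetonitrile and leaves small droplets quickly, so it would need a very strong preference for the oil for much to remain. Incomplete extraction would also give low or scattered results. Readings of 4.6% to 4.8% are about 97% to 101% of target, leaving no room for a loss that matters. The dilution is adequate as planned.

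The nine bottles cover the whole run, and their spread of about 2% either side of the midpoint is compatible with ordinary preparation and assay variation. Appreciable creaming or separation during filling would have appeared as differences between stages or bottles.

Entry for the development record: Cannabidiol content was uniform across this bottling run. Nine bottles, three each from the beginning, middle and end, assayed in duplicate, contained 4.6% to 4.8% against a nominal 4.76%, with no trend by filling order and all analytical controls passing.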